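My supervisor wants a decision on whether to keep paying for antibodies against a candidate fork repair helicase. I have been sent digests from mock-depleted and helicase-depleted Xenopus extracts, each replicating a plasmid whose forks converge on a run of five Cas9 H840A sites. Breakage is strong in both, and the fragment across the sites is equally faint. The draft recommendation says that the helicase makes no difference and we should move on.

I cannot call the helicase dispensable unless the mock reaction repairs. A run of five Cas9 sites can itself shut down completion, leaving depletion nothing to reduce.

I will compare the normalized mock signal with 1 − f/2, adjusted for replication efficiency, where f is twice the linear share of early monomers. If it sits there, the decision waits. I will repeat the depletion using tandem Nb.BsmI nicks, purified free of enzyme and shielded from ligation by Tet repressor on flanking operators. Only when mock clearly beats baseline can an unchanged signal justify dropping the candidate.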